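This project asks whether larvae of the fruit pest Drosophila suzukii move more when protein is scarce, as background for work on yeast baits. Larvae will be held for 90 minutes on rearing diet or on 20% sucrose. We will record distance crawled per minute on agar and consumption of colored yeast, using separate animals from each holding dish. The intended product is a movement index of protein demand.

**Rationale.** Parallel increases in distance and yeast consumption will not validate the index. In D. melanogaster, this exposure also causes thirst, about doubling water intake, and water alone returns crawling to near normal. That pattern may not transfer to D. suzukii, so we will test it and check survival in a pilot.

**Primary comparison.** At 90 minutes, sucrose dishes will be randomly assigned to 15 minutes on plain water or 15 more on sucrose. Diet controls will receive matching transfers, and all rinses will be brief. We will estimate the pairwise differences in distance, treating the dish as the replicate.

**Decision rule.** Recovery on water will be attributed to water balance, and the index will be rejected. A persisting difference will be described as possibly nutritional, pending a test that restores protein.

**Other outcomes.** Drinking and yeast consumption will each be analyzed across the same three arms. An additional arm on complete diet plus 20% sucrose will test whether the yeast appetite depends on protein being absent.

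**Reporting.** Movement and appetite will receive separate conclusions, and any dehydration will be described as inferred.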